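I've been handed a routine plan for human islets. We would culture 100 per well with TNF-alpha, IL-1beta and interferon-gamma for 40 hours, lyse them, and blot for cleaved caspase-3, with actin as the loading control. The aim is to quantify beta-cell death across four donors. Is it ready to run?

I notice a long, harsh exposure whose effect is assigned to one cell type. Injury builds with time, and can spread beyond the intended target while still being counted as specific. In nerve tracing, a vector that kills a pathway can imitate protein transfer, possibly because dying terminals release it. Here, dying non-beta cells would add to my band, and I would overstate beta-cell death.

So it isn't ready. In mouse islets this mixture kills both populations, and even streptozotocin loses its beta-cell selectivity between 1 and 1.5 mM over 16 hours. For human islets that is only a suspicion, so I'll measure it. At 40 hours I'll pool dispersed islets with their medium, and stain with a fixable viability dye and for insulin. I'll express living beta and non-beta cells as percentages of all cells, and compare each with vehicle.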